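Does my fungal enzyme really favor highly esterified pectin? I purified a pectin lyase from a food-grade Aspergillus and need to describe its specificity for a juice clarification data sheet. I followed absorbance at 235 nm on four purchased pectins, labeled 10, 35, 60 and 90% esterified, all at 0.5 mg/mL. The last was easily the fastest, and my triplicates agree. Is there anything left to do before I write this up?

Best answer: Yes, check whether your winning bottle simply contains shorter chains. Lyases often work faster on fragmented pectin, and length can predict their rates better than degree of methylation (DM). That evidence is correlational and does not hold for every enzyme, so test yours.

Run each product on size-exclusion chromatography against pullulan standards to get its apparent number-average molecular weight (Mn). Verify the labels too: DM is the methanol released by saponification, as a molar percentage of galacturonic acid.

With four products, compare only those with similar size profiles. Triplicates add no substrates. If nothing matches, expand to about fifteen pectins and regress rate on standardized DM, its square, Mn, galacturonic acid content and acetylation, refitting without each product in turn.

Then vary concentration, because methylation often moves Km far more than Vmax, and your ranking could disappear or flip in juice. Assay three similarly long pectins near 0, 55 and 80% DM at 0.01–2 mg/mL, and fit v = Vmax·S/(Km + S). Print the preference, with its assay concentration, only if it holds at equal size and agrees with Km and Vmax/Km.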